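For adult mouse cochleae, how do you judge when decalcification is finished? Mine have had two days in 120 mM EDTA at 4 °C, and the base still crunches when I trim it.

It's finished when the thickest bone at the base gives like soft rubber and cuts silently, so yours need longer. Two days at 4 °C is often too short for adults, which can take five days to a week in the cold.

1. Provided they're well fixed, move them to fresh 120 mM EDTA, pH 7.2 to 7.4, at room temperature. Expect another one to two days, or longer for old mice. Stay at 4 °C if you need RNA or have a delicate antigen.
2. Use 5 to 10 ml per cochlea, rock continuously and change it daily, since a small, still volume slows things considerably.
3. Remove surplus bone and the stapes, and make sure the round and oval windows are open.
4. Test daily by pressing the dense vestibular bone with forceps, then shaving a sliver you don't need. It should be translucent, with no chalky patches or grit. The apex softens first, so don't judge by that.

Once they pass, rinse three times in PBS for whole mounts. For sections, allow one extra day, because the modiolus can lag behind the capsule. An additional day in EDTA does much less harm than cutting through hard bone.

If they're still crunchy after three more days, remake the solution and check the pH, or move up to 10% EDTA.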